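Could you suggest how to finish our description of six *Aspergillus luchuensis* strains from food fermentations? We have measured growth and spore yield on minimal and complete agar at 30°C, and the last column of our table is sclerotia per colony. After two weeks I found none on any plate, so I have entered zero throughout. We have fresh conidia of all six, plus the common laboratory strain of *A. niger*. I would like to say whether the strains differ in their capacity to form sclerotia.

A sclerotium count reflects the medium as much as the fungus. Laboratory *A. niger* makes essentially none on ordinary plates, yet can form them around every colony on malt extract agar containing Triton X-100. Even with that detergent, induction fails on minimal and complete media. Your zeros therefore say little about capacity, and this column needs its own plates. The evidence is qualitative and comes from *A. niger*, so begin with a pilot for your species.

1. Prepare agar with 30 g malt extract, 5 g mycological peptone and 15 g agar per litre. Make versions with 0, 0.05, 0.1, 0.5 and 1% (v/v) Triton X-100. The last, 10 mL per litre, works best in *A. niger*.
2. Repeat the series on a second permissive base, such as potato dextrose agar.
3. Spread 25–100 conidia per 9 cm plate. Using 100 µL at 250 conidia/mL makes counting easier. Include your *A. niger* as a positive control.
4. Incubate at 30°C under consistent lighting. Darkness is reasonable, though not known to be necessary.
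5. Inspect colony margins under a stereomicroscope on day 6, and again on day 14 for late formation.
6. Divide the sclerotia on well-separated colonies by the number of those colonies. Record density, the fraction of colonies with sclerotia, and colony size, because detergent sensitivity can imitate a developmental defect.
7. If a condition works, compare all six strains on it in about three independent runs, keeping the control and detergent-free plates. Use one medium batch per run and compare within runs.

Keep your growth and spore measurements from the detergent-free media. Label the new column as Triton-induced sclerotium formation, which does not establish fertility. If only the control responds, report that these conditions did not induce your strains, and leave their capacity open.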